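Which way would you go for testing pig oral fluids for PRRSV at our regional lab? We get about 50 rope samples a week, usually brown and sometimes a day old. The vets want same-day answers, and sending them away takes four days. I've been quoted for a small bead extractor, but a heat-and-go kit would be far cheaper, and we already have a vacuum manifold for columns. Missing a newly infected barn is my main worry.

I'd buy the bead extractor. A newly infected barn may contribute very little virus to a rope, and dirty, day-old oral fluid combines PCR inhibitors with degraded RNA. Beads clean and concentrate what remains, whereas heat-and-go kits are most likely to miss exactly those weak positives.

Columns are a reasonable fallback at 50 samples a week if money is tight, but oral fluids can clog them and they take more hands-on time. Either method allows same-day reporting, with beads taking about three to four hours including PCR.

Use a kit validated for oral fluids, typically with 200 to 300 µL of briefly clarified sample eluted in 50 to 90 µL. Add an internal RNA control at lysis, and use an assay covering PRRSV-1 and PRRSV-2. If the control fails, re-extract and test both neat and at 1:5 before calling anything negative. Before buying, ask for a demonstration on 30 or so samples split with your reference lab, including weak positives.

Sampling matters as much as extraction. Ask the vets to chill fluids immediately, ship them on ice and hang at least six ropes spread through each barn, with more for early detection. Don't pool them. Retest late signals, and if a barn looks suspicious despite negative ropes, request serum from affected pigs and fresh ropes within a few days.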